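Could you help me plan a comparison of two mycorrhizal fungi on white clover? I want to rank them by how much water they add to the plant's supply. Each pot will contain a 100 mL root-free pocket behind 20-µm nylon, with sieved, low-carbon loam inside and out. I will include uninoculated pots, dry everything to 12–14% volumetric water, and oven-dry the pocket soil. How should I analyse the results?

Establish what the nylon does before you subtract the controls. In loam like yours it can impede flow, leaving fungus-free pockets roughly four to five percentage points wetter than the pot. A fungus that dries its pocket further might simply be making up for that obstruction.

1. Pack replicate fungus-free cores with and without mesh at mid-height, with tensiometers 1.25 cm above and below that level.
2. Dry them at similar evaporation rates through your moisture range. A wider potential difference with mesh shows a barrier. Tensiometers fail around −80 to −150 kPa in loam, so mark drier values as extrapolated.
3. At each treatment's pot moisture, convert the lower readings to predicted pocket water contents with your retention curve. Uninoculated pockets should match the prediction with mesh.

Record plant size too, because bigger clover draws more water whichever fungus it carries. If the mesh has no effect, analyse as usual over that range. Otherwise, show each fungus against both predictions and present your ranking as one that applies to these pots.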